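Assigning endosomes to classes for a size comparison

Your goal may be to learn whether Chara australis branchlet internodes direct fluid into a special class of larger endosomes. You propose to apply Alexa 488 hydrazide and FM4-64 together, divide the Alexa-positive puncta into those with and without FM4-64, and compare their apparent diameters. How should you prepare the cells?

Stain with 2 mM Alexa 488 hydrazide and 10 µM FM4-64 for 45 minutes on ice, wash, and wait 40 minutes at room temperature. Under a tenth of Alexa-positive endosomes then lack FM4-64, against over four tenths after a 10 minute warm pulse. Your classes therefore depend on preparation.

A truly sorted population remains possible, as cold may affect transport. Include 10 and 45 minute warm loads with matching wash, chase and imaging, and count both single-dye categories per cell. Never designate a special class from the brief pulse alone.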